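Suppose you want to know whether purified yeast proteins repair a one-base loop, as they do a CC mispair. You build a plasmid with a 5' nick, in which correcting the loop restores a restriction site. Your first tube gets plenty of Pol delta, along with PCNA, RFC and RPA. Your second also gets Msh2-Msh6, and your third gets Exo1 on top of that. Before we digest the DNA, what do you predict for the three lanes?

Most people draw a rising staircase, but you should anticipate a valley. In tube one, Pol delta restores the site by strand displacement, betrayed by a slow fragment carrying a flap. In tube two, Msh2-Msh6 suppresses displacement by interacting with PCNA, and even a mutant blind to mispairs does so. Around 1.3 molecules per PCNA trimer leaves almost nothing. In tube three, Exo1 brings back product, now of normal size. So judge Exo1 by comparing three with two. That ratio comes from CC substrates, so titrate Msh2-Msh6 on your loop.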